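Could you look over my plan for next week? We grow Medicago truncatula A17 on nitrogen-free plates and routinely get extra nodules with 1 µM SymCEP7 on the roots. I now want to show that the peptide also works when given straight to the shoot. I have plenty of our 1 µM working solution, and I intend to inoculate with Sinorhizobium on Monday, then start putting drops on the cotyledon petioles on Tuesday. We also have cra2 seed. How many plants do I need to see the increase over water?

Most people would start with the solution that works on roots, but expect 1 µM on petioles to give fewer and later nodules than water. By this route, SymCEP7 promotes nodulation at 10 pM to 10 nM and has no detectable effect at 100 nM. More plants will not rescue a dose a hundredfold above the promoting range.

The likely reason is access. Most root-applied peptide stays outside the endodermis, whereas petiole drops bypass that barrier on their way to CRA2, the receptor in the shoot vasculature. Why an excess inhibits is unknown.

1. Prepare tenfold dilutions from 1 µM to 1 pM, plus water. Make 10 nM your positive control and pipette it carefully, since ten times more loses the benefit.

2. Grow about 24 seedlings per dose on sloped, nitrogen-free agar, with shoots clear of the surface.

3. Move the first dose to Monday, no later than inoculation. The susceptible root zone responds for only about 48 hours, so Tuesday is probably too late. Evidence for that cutoff is thin, and an extra Tuesday group would check it. Start any root comparison by Saturday, because root uptake takes about two days.

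4. Put 10 µl on the cotyledon petioles of four-day-old plants. Top up to that volume daily for five days, avoiding runoff.

5. Count nodules at 14 days, and earlier to catch delays.

6. Compare each dose with water as a separate category, using two-sided tests. A monotonic fit would hide the reversal. Repeat the experiment independently.

7. Confirm that promotion disappears in cra2, and that 10 nM raises shoot miR2111 precursor expression after 48 hours in A17 only.

If you see no gain, or a loss, try lower doses before blaming delivery or calling the peptide an inhibitor.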